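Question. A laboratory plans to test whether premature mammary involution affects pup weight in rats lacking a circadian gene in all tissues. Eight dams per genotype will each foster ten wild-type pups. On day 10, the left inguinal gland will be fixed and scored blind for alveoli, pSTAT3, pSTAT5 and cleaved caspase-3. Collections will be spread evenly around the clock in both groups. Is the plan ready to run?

Model answer. Time of day is the natural worry with a clock mutant, but collections cover the whole cycle in both groups.

The weak point is the use of one organ as a proxy for a group of them. A proxy works only if the members change in step. Otherwise its good condition can conceal the very failure being sought.

The pups' weight depends on six pairs of glands, and the proxy is a single inguinal one. The likely error is a false negative, with poor growth then attributed to disturbed nursing rhythms.

Mouse glands do not always change in step: thoracic #3 can undergo early involution while the usual #4 sample has normal markers. The observation is from one line, with no known mechanism. It justifies checking rats, without predicting which region would suffer.

The plan therefore needs amending. Record suckled teats, examine all six pairs in place, and collect and weigh both a thoracic and an inguinal gland from every dam, retaining any abnormal gland too. Give both the full panel, and compare genotypes within each position, counting dams as replicates. Do not rule out involution on the inguinal result alone.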